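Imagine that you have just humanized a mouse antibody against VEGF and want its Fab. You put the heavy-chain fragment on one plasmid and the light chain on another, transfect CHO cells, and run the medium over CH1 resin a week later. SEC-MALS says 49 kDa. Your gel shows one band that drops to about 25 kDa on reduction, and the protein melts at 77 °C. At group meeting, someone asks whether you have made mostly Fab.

You have four results in agreement, so it is tempting to say yes. But try predicting those results for two copies of the heavy fragment, which we call Fd, joined by a disulfide. Would that bind CH1 resin? It would. It would also weigh about 50 kDa and fall into 25 kDa halves, and it can melt right where Fab does. Your assays agree whichever molecule you made.

You may object that BiP keeps heavy chains inside the cell until a light chain arrives. Usually it does. Some humanized heavy chains, however, pair with themselves and get secreted, sometimes as a large share of the product, even with light chain around. We cannot reliably predict which ones from sequence.

So weigh the molecule precisely, by intact LC-MS without reduction. Work out three masses beforehand: Fd plus light, two Fds, and two lights. Remove 2 Da per disulfide, include any modifications, and see which appear. Could an ELISA do instead? No, because a mixture binds too. Until you have that spectrum, your answer is "Fab, Fd homodimer or a mixture."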